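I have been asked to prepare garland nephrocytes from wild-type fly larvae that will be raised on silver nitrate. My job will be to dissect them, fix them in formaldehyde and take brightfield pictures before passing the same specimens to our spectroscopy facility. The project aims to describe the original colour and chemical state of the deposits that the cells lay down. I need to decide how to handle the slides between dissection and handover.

I remember that inclusions in fixed garland cells can be just yellowish, and that an equal 10 seconds of UV before photography works for telling normal cells from badly defective ones. But my question concerns the deposits' original colour and chemistry. UV seems to brown them, and whatever the mechanism, any such change would alter the very thing I am describing. If they are pale yellow, that belongs in my results. I will handle them as ordinary photosensitive silver samples, keeping the UV shutter closed, photographing in brightfield and delivering them in a dark box.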